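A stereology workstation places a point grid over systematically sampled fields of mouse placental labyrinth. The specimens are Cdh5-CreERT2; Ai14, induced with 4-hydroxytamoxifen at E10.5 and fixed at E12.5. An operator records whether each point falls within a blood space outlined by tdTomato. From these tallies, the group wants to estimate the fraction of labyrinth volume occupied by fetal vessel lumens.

A quick ratio of these tallies would count maternal blood as fetal. The reason follows from the barrier's structure.

Maternal blood meets sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, both of which show labeling, probably through trophoblast Cdh5 expression. Next comes unlabeled, MCT4-positive syncytiotrophoblast II. Last comes mostly labeled endothelium, enclosing blood in which about 70% of hematopoietic progenitors are red.

Let F and M be the points in fetal and maternal spaces, and T all labyrinth points. If a and b are the respective fractions lying within red outlines, then:

Apparent volume fraction = (aF + bM) / T.

The desired quantity is F / T. With most endothelium labeled, a should approach one, leaving bM / T as the approximate excess. Because b is unknown, no standard correction exists.

F must therefore be counted directly, within Endomucin-lined or CD34-lined vessels, regardless of tdTomato. The labeling pattern has only slender support, so verify it on adjacent sections by confocal imaging of tdTomato, MCT1, and MCT4. Testing MCT4 alone would wrongly suggest that b is zero.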